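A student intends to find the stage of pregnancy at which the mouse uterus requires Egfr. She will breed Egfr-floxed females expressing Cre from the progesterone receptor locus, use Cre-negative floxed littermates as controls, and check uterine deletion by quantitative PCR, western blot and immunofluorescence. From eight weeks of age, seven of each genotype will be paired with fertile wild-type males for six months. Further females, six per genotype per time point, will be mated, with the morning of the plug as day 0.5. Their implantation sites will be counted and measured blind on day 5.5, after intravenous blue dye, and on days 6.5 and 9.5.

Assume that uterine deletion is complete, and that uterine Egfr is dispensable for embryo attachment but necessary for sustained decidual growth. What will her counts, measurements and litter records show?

A misleading result with confirmed uterine deletion would most plausibly arise outside the uterus, since this Cre also acts in the oviduct and in periovulatory follicles that become corpora lutea. Impaired ovulation or transport would reduce day 5.5 counts and mimic an attachment defect. However, follicular Cre appears only after the LH surge has begun engaging EGFR, leaving little time to deplete the receptor, and a substantial transport defect is speculative. Normal counts would exclude both.

Luteal failure is harder to see, because it could shrink sites after normal attachment. It would require progesterone to fall below what pregnancy needs, which is unlikely given that mouse corpora lutea depend chiefly on prolactin at this stage. Serum progesterone from the same animals would check this cheaply.

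The expected pattern should therefore hold. On day 5.5, mutants will have about as many blue sites as controls, probably already somewhat smaller. By day 6.5, their sites will be clearly smaller, with some regressing, and by day 9.5 most will be resorbing or gone while control sites keep growing. Over six months, mutants will mate but produce few, small litters or none. This places the requirement in decidual growth shortly after attachment.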